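Does a glowing cell necessarily have the reported gene switched on? In plant roots, a red protein addressed to an internal membrane network partly stays free and moves next door. Only cells with a glowing network can be scored as producers. Any label that spreads or lingers needs a second criterion before it identifies a cell.

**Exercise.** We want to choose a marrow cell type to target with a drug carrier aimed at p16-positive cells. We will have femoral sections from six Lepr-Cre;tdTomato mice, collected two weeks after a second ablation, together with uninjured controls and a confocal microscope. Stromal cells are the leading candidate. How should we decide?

**Solution.** The available label is permanent, so it covers more cells than currently fit its name. The root protein passes to neighbours, while this reporter passes to descendants, including the adipocytes that repeated injury generates. Choosing by red fluorescence could send the carrier to stroma and miss most of its targets.

Expect p16 mainly in adipocytes after this injury. Unlike the root's receiving cells, they make the reporter themselves, so its position within the cell won't expose them. Stain p16 with perilipin for fat and LepR antibody for current stroma, and trace each positive nucleus through a z-stack. Work in sections, because sorting for qPCR discards most adipocytes. For each mouse, divide each type's positive cells by all positive cells to find who carries the signal. Then compare each type's positive fraction with controls, and choose stroma only if its own counts justify it.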